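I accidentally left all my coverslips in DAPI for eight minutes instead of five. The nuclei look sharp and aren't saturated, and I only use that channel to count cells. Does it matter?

No, it doesn't matter. Eight minutes is well within the normal range for DAPI, and sharp, unsaturated nuclei are all you need for counting. All the coverslips had the same treatment, so image and count them as usual.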